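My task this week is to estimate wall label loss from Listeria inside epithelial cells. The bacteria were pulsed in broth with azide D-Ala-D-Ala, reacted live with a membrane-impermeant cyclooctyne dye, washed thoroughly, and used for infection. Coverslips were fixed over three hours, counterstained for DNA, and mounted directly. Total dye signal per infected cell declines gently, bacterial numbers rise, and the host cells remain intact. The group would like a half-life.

Before fitting, I should ask whether new fluorescence could enter these walls during the chase. That happens when cells retain dipeptide and the click reaction follows fixation, because probe incorporated after the wash gets stained too. Turnover then looks falsely slow, and uncovering it takes a reversible synthesis block followed by release into probe-free medium.

Here the dye was attached before infection, and nothing was clicked afterward. It could not reach cytoplasmic precursors, and the unreacted dye was washed away. Any azide probe that the bacteria stored and used later therefore stays invisible. I am following only the material stained at the outset, so I have no reason to add an inhibitor arm.

I will use the ordinary chase. After subtracting background, I will sum the signal in each infected cell so that bacterial division does not count as loss. Then I will fit A·exp(−kt) + C and give ln(2)/k with a confidence interval. If the decline is too shallow to constrain k, I will give a lower bound on the half-life.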